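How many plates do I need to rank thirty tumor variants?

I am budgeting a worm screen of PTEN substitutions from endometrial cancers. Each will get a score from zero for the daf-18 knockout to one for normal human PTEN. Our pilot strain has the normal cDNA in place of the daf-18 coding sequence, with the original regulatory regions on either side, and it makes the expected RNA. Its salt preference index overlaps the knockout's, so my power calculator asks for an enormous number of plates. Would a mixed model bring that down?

An overlap like this can originate in how the strain was built. With daf-18's promoter in front and its 3′ UTR behind, human PTEN can produce full-length RNA while giving no behavioral rescue. The protein can nevertheless substitute from a single copy. Low protein output may be responsible, though that is unconfirmed.

Your score is (variant − null)/(reference − null). Its denominator is currently about zero, which no model or plate budget can repair. Get a working reference first.

1. Remake the allele with the native promoter driving GFP::T2A and in-frame PTEN, ending in a stop codon and the unc-54 3′ UTR. Retain a downstream loxP-flanked cassette for neomycin resistance and pharyngeal GFP. Reproduce all of it. This recipe rests on one gene, its parts have not been assessed separately, and codon optimization or added introns are untested alternatives.

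2. Target the cut immediately after the start codon, with approximately 500 bp arms bordering the worm reading frame. Generate your zero-point strain the same way, without PTEN.

3. Repeat the pilot with these two strains and wild type side by side. Use overnight gradients from 50 mM NaCl plugs, 100–200 adults per plate and a 40-minute run. Each plate yields one value, (A−B)/(A+B), from the salt-zone count A and control-zone count B.

4. Require a gap over the null that is large relative to plate noise. If it is missing, try extrachromosomal overexpression in the relevant tissue. Rescue by that route argues for revising expression again.

5. Now calculate sample size. For one comparison at 80% power and a two-sided 5% threshold, allow roughly 16 × (s/d)² plates per strain. Here s is the between-plate standard deviation and d is the smallest index difference you care about. Choose d as a fraction of the new gap, since rescue may be partial, and allow extra for multiple comparisons.

6. Build all thirty variants in that exact layout, adding G129E, which should score near zero.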